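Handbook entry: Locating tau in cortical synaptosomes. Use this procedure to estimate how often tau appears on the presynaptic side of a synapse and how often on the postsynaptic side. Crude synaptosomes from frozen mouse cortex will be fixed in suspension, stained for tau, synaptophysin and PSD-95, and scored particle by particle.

1. Mix separately dyed aliquots before processing and count two-color particles. Even unfixed synaptosomes aggregate, putting tau beside another terminal's markers. Unfixed comparisons and dilution series cannot exclude this.
2. Minimize pelleting and waiting, which both increase aggregation.
3. Fix for 10 minutes with 2–2.5 mM ethylene glycol bis(succinimidyl succinate) in PBS, then quench with glycine. In unquantified images it adds no clumps, whereas even brief, cold, quenched formaldehyde does.
4. Capture on positively charged glass to avoid spinning.
5. If two-color particles appear, reduce handling and recheck before assigning tau.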